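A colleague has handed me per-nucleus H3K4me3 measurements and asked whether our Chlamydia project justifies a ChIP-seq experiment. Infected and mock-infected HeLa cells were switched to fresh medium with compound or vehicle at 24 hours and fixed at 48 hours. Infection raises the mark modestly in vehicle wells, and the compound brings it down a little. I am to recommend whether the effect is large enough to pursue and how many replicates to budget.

A quick power calculation would treat that modest rise as the whole effect of infection, and I might drop a good project or budget for the wrong effect size. Every well was fed at 24 hours, which partly suppresses hypermethylation. The compound comparison stands, but these data cannot show how much signal was lost, and I have no dependable correction factor.

I will ask for one pilot layout, repeated on separate days: untouched, medium change alone, vehicle, and compound, each with and without infection. Compound and vehicle will be mixed into about 100 µL of each well's own medium and returned. The stock volume is well volume × target concentration / (stock concentration − target concentration).

Untouched wells will give me the full infection effect, and changed wells will show the shortfall. Vehicle wells should resemble untouched ones, though that needs checking. I want inclusion-masked intensities, the share of nuclei above double their mock mean, and bacterial load, since poorer growth also lowers methylation. I will base my recommendation on that pilot and dose any sequencing cultures the same way.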